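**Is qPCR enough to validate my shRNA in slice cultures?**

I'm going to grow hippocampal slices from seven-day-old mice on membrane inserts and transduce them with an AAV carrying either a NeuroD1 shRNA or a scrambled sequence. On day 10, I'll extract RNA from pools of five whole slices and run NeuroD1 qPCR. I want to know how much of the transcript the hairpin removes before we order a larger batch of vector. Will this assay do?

**Best answer**

Yes. NeuroD1 qPCR causes trouble in these cultures when people use it to follow neurogenesis. In untreated slices from week-old mice, the whole-slice transcript stays about level while production of new granule cells drops by roughly nine-tenths within a week. That question calls for doublecortin mRNA against freshly cut slices, and for counts of newborn cells if a treatment is involved.

You are asking how much NeuroD1 RNA your hairpin removes, so the transcript is exactly what you should measure.

Split each animal's slices between the two vectors, match the doses, and harvest several independent pools per group together. Include controls without reverse transcriptase, and confirm that your reference gene is steady between groups. Subtract the reference Ct from the NeuroD1 Ct to get ΔCt, then subtract the scrambled group's mean ΔCt to get ΔΔCt. With efficiencies near 100%, the fraction remaining is 2^(−ΔΔCt).

That figure averages over transduced and untransduced cells, so report it as whole-slice knockdown. Run the qPCR as planned and base your order on it.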